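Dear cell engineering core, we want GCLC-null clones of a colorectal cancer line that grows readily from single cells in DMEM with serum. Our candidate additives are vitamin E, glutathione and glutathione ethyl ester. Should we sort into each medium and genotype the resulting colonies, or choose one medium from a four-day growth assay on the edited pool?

Poor survival after sorting is the usual worry, but your line clones readily. More important is that a brief test on mixed cells would stand in for weeks of solitary growth. Partial support can pass such a test, especially when unedited neighbours help the mutants, so you could pick a medium that yields no nulls.

Pancreatic GCLC knockouts can die largely by apoptosis, which ferroptosis protection misses. The ester may not restore their glutathione, and plain glutathione can carry them for four days yet give almost no colonies. Findings vary among labs, and for your line this is only a suspicion.

Take the first route, and add a fourth medium containing fresh 3 mM reduced glutathione with 100 µM β-mercaptoethanol, which can support pancreatic clones. Keep each medium unchanged in composition through expansion, score colonies at days 10 and 17, and include small ones when genotyping. Choose the medium by how many nulls you confirm by sequencing and immunoblotting.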